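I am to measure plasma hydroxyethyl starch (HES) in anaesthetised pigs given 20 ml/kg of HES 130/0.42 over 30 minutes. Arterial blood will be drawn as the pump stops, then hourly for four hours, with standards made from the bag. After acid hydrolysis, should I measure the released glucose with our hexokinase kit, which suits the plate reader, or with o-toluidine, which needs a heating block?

With the kit, I would be inferring a total from one chemical form. A selective detector passes over variants that lack the feature it recognises, so a change of form looks like loss. In developing mouse heart, common antibodies to "total" vinculin miss a phosphorylated pool of that protein, possibly because its shape differs.

Here the enzyme sees plain glucose and misses glucose carrying hydroxyethyl groups. Standards from the bag allow for that only while the substituted fraction stays the same. In circulation it rises, probably because lightly substituted material is cleaved and cleared first. I would underestimate the starch remaining.

Could the kit at least give me the peak? No, and this is something I have to know about the product: most of the rise is over when a 30-minute infusion ends, with substitution already up from 0.42 to 0.50 or a little more. O-toluidine detects both forms, and reads roughly 15–30% above the enzyme from that first draw through four hours.

I will digest the plasma in hot alkali, precipitate with ethanol, hydrolyse and neutralise, treating standards identically. Then I will report o-toluidine values throughout, including the peak.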